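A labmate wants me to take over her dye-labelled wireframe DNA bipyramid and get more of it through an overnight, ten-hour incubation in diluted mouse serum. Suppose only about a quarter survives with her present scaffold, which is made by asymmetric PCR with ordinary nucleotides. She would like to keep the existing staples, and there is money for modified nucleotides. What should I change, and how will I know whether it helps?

I can protect the scaffold with α-thio-dNTPs and leave her staples alone. It is tempting to add as much as the polymerase accepts, but synthesis carries on at levels that can harm folding. At 35% or more, I could end up with fewer survivors than at 20%, while 10% may barely protect.

So I will swap 20% of each dNTP for its analogue, which means 10 µM analogue and 40 µM ordinary nucleotide per base. That can roughly double survival, so about half intact is a reasonable hope.

The exact optimum is not established, so I will make 0% and 35% batches too. After gel purification, each gets an overnight anneal with tenfold staples in TAE with 12 mM MgCl₂, followed by a folding gel. Replicates then go into serum and matched nuclease-free buffer for ten hours, and I will read FRET against donor-only controls and a final DNase digest.

If 20% misfolds or falls apart in buffer, I will try about 15%. If it folds cleanly and beats her original, I will adopt it unless 35% also folds well and lasts longer still.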